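Sequence typing is meant to tell whether bacteria recovered from a mouse are the strain that was administered. But it reads just seven conserved genes, and staphylococci already living in the animal can match at all seven. An inoculation that failed is then scored as a success.

Lipid profiles are similarly used to assign ancient faeces to people. Some specimens that pass contain abundant dog DNA, possibly because dogs ate human waste, so a dog's dinner may enter the human menu. Each test accepts more than its users intend.

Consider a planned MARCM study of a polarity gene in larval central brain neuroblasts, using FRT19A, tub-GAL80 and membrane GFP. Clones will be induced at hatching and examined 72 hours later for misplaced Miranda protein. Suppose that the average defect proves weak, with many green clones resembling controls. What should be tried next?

GFP is the admission test here, and it too accepts impostors. These neuroblasts often silence an intact tub-GAL80 heritably, producing green but heterozygous lineages that dilute the defect. Waiting longer for leftover protein to decay would not make them mutant.

The next step is independent identification, as finer typing and host DNA provide above. Place a GAL4-independent marker distal to the FRT on the GAL80 arm, and score its loss blind to Miranda. Measure background clones per lobe in matched, unshocked siblings. Consider persistent protein only for normal-looking clones that have lost the marker.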